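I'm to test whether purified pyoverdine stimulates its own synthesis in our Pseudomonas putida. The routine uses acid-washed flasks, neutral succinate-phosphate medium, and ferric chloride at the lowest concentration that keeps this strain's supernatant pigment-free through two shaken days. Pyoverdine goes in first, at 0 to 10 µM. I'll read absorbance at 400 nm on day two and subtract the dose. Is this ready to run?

Stray iron on the glass is the obvious worry, but acid washing covers that.

I am, though, giving cells something they can make, and a control that is already stimulated leaves a treatment little to add. Medium containing platelet lysate can switch on interferon signalling in untreated glioblastoma cells, probably muting their apparent response to compounds.

For that to happen here, my undosed flasks would have to accumulate pyoverdine. They could with just 2 µM ferric chloride, which can induce synthesis where fresh 2 µM ferrous sulfate represses it, and so make added pyoverdine look inhibitory. But our iron level is defined by keeping this strain pigment-free, in this medium, for this long. The quiet baseline that ferrous sulfate would buy is already there.

I'll run it as written, with pyoverdine first, our usual ferric chloride next, and net synthesis compared on day two.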